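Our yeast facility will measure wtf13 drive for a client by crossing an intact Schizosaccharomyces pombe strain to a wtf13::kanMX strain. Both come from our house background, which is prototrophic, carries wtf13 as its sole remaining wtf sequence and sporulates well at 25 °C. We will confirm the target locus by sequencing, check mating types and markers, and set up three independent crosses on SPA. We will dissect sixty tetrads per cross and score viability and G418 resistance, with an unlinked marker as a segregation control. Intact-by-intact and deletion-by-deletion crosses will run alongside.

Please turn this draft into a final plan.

The cross should give a readable answer. A functional wtf13 poisons the spores in an ascus and rescues those that inherit it, so drive should appear as a shortage of G418-resistant survivors, with strong drive producing many tetrads containing two live, sensitive spores.

The most obvious risk with a wtf gene is that a related locus supplies an antidote and masks killing. That does not apply here, because wtf13 is the only wtf sequence left. The shared background also makes it unlikely that rearrangements or strain incompatibilities will kill spores, and sequencing will catch an incorrect deletion or a damaged intact allele.

A germination cost from kanMX or the deletion could imitate drive, but it would also reduce viability in the deletion-by-deletion cross. The intact-by-intact cross will show whether carriers are fully protected, while the unlinked marker should reveal general segregation or scoring problems. Self-mating could dilute the signal in a bulk spore assay, but the mating-type checks and marker segregation within tetrads cover that possibility.

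There is some risk that killed spores look abnormal and that their asci are passed over during picking, which would understate drive. I would expect that to affect the precise estimate more than the conclusion, and it does not justify a second assay. Numbers are adequate too, since 180 tetrads provide 720 spores, enough to detect any substantial bias and to compare the three crosses. A very weak effect could remain unresolved, but the result would still put a useful limit on its size.

I would adopt the draft unchanged as the final plan. Confirm the locus, mating types and markers, set up three independent crosses on SPA at 25 °C alongside both homozygous controls, dissect sixty tetrads per cross, and report viability and transmission of both markers to the client.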